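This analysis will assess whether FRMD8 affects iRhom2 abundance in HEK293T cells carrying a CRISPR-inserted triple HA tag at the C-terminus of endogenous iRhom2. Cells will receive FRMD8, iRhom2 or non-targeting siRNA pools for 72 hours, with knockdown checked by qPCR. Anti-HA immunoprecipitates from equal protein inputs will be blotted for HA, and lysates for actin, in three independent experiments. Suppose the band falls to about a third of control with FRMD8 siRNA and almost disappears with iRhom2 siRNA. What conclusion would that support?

Let's follow the protein through everything that touches it, starting with the tag. Could three HA epitopes leave us studying misfolded iRhom2? They are small and hydrophilic, and they sit after the last transmembrane segment, on the luminal or extracellular side, across the membrane from the large cytoplasmic N-terminal region. The same tag is present in every sample. To mislead us, it would have to create a dependence on FRMD8 that the native protein lacks, and nothing here suggests that. Even some loss of activity would not undo a measurement of abundance.

Next come the transfection lipid and siRNAs. The non-targeting pool covers their general effects, qPCR confirms knockdown, and the near disappearance of the band with iRhom2 siRNA tells us that we are looking at iRhom2 rather than antibody chains or something stuck to the beads.

Then we have detergent, beads and sample buffer. A protein with seven membrane spans can extract incompletely or aggregate on boiling, and actin would not report either loss. But these steps are shared across samples, so we would need FRMD8 depletion to cut recovery selectively by about threefold. That is unlikely with ordinary detergent extraction and gentle warming, especially as capture uses a linear epitope that needs no binding partner. Scarce endogenous iRhom2 should not saturate the beads, and saturation would tend to hide a difference anyway.

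We can therefore conclude that FRMD8 is needed to maintain normal levels of endogenously expressed iRhom2 in these cells, with knockdown reducing the tagged protein by roughly two thirds. That fits a stabilising role, though abundance alone does not separate faster degradation from reduced synthesis. Checking iRhom2 mRNA in the FRMD8 knockdown samples already collected for qPCR would tell us whether the effect is post-transcriptional.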